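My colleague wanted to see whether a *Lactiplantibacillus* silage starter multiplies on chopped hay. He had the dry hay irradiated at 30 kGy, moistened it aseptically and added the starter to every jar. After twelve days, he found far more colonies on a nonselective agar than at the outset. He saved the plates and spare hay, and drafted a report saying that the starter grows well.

His conclusion is premature. Microbes in dry hay may survive irradiation and multiply after wetting, however clean the handling, so his total is only an upper bound on recoverable starter. He should moisten replicate jars of spare hay without starter, incubate them identically and plate through day twelve, keeping the plates at least a week. He should also identify each saved colony type by strain-specific PCR. If the controls stay blank and identity is confirmed, his counts stand. Otherwise, he should multiply the total by the confirmed fraction before comparing it with the starter's day-zero count.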